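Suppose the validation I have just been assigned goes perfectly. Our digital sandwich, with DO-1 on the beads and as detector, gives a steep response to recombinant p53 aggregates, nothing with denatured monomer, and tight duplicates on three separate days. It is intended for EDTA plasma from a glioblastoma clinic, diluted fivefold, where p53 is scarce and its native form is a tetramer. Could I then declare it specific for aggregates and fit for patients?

Those checks cover the two extremes, lone chains and large clumps, and skip the healthy assembly that lies between them. An assay that depends on finding the same site twice draws its boundary between one copy and two. Any protein that naturally lives in pairs or larger groups can land on the positive side.

My monomer would be silent because it has a single DO-1 site. Native p53 dimers and tetramers have more, and probably explain the high signal this pair gives in control plasma. I would be certifying a specificity I had never tested, and later crediting healthy people with aggregates they may not have.

I could claim only that the assay detects the recombinant preparation. For patients, DO-1 capture works much better with PAb240, a detector directed at an unfolding-exposed epitope, although recombinant material ranks the two the other way round. PAb240 can bind unfolded monomers, so even it needs pull-down and super-resolution imaging to confirm aggregates. First, though, I will add a side-by-side run of both detectors on ten or more cases and as many identically collected controls, with group separation and near-blank controls as the acceptance criteria.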